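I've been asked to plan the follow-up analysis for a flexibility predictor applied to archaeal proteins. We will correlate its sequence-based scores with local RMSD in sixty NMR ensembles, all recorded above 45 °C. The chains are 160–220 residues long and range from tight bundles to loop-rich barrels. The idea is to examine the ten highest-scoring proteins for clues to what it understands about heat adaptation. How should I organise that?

Choosing winners assumes that their scores measure the ability I care about. Yet each score is calculated over a mixture of easily recognised parts. Where such parts differ systematically, naming them is enough to score, and the mixtures with the sharpest contrasts can look like the greatest triumphs.

For me, those could be proteins with mobile loops between rigid helices or strands. Secondary structure supplies much of the apparent skill on smaller NMR proteins. I can only suspect it for these longer, hotter chains, but I might end up telling a story about heat adaptation from ten proteins whose loops are simply easy to find.

First, then, I need to see whether the predictor does better than ranking coil over strand over helix. I'll turn PSIPRED predictions into 3, 2 and 1, compute both methods' Spearman correlations with tied ranks averaged, and record the predictor's advantage for each protein. A Wilcoxon signed-rank test across all sixty comes before any case study. I'll also score CABSflex from one model each, since the usual upper reference of about 0.7 may not carry over to this length. If the advantage is significant, I'll choose the ten by their margin over the rule. Otherwise I'll postpone the follow-up.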